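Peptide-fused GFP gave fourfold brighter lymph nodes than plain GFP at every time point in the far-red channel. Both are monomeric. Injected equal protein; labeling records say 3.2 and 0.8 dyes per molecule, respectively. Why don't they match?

The labeling accounts for the difference. The fusion carries four times as much dye (3.2 versus 0.8), and the far-red channel sees the dye rather than GFP. Equal amounts of protein in the nodes would therefore give about a fourfold difference at every time point, so these data show no evidence that the peptide improves delivery.

1. For the existing data, subtract the background from uninjected nodes and divide each signal by its dyes per molecule. The ratio should come out near one.

2. To confirm, image matched dilutions of both injection stocks with the same settings. If the fusion is fourfold brighter in the tube, that settles it. This measured brightness is also the better correction factor, because dyes can quench each other at higher loading.

3. For the next experiment, label both to about one dye per molecule, starting with roughly a quarter as much dye for the fusion. Remove free dye, remeasure the labeling and inject equal moles. Matching is preferable to correcting, since heavy labeling can itself alter clearance and uptake.

If you have tissue left, an anti-GFP ELISA or western blot on node lysates gives a comparison independent of the dye. Also check whether the peptide adds lysines or cysteines, depending on your labeling chemistry, as dye attached there could mask its activity.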